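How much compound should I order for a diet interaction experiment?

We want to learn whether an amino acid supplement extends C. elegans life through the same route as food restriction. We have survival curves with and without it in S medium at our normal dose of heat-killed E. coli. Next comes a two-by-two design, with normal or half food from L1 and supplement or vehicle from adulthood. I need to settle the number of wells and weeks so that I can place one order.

Settle when the food reduction starts before you order. Your interaction estimate needs comparable adults in all four groups, and the half-food wells may produce hardly any. Larvae can arrest as dauers after just a twofold cut in heated bacteria, probably because heating removes essential nutrients. Your existing curves cannot reveal how close the normal dose is to that point.

The simplest design is to grow a single pool on normal food, wash the young adults, and randomize them to the four treatments. Use one heating temperature, heating time, storage routine and worm density throughout.

Should your hypothesis require hungry larvae, spend a week calibrating first. The twofold figure rests on little evidence, and your preparation could be more forgiving. Put L1s on 200, 100, 75, 50 and 25 percent of normal, using both the intended batch and matched live cells. Tally adults daily. Sample any thin, dark, non-pumping larvae and see whether they survive 1 percent SDS, which identifies dauers. Keep a reduced dose only if virtually all larvae mature. Failing that, use a smaller reduction, a higher baseline or adult restriction. Do not just seed extra wells to collect enough escapers, because selection would then be mixed into your interaction.

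Two shortcuts would complicate your question. Live bacteria tolerate much more dilution, but they can metabolize your amino acid and weaken its effect. Peptone enriches the medium but can shorten lifespan itself.

Once the diets are settled, draw up the calendar. Wells per group equal the adults required divided by adults per well. Compound mass equals mass concentration times well volume times supplemented wells times the number of fills, plus an allowance for waste and longer survival. Check that each group is adult before scoring begins, and requalify any replacement batch of food.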